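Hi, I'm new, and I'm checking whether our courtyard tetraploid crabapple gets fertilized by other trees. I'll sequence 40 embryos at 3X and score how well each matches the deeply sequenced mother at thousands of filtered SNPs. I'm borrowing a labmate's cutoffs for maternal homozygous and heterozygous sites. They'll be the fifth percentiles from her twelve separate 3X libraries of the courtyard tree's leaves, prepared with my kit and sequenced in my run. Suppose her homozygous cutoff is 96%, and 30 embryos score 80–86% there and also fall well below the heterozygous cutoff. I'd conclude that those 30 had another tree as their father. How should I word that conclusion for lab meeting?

Start with what the mother can pass on. Where all four of her chromosome copies carry the same allele, an embryo made by self-pollination can inherit only that allele. The same holds for a clonal seed, which crabapples can make without fertilization. Both kinds should score about as well as her leaves at homozygous sites. Selfing can lower the heterozygous score by reshuffling her alleles, so the homozygous score carries your argument.

Could thin sequencing explain the drop? Three reads often miss an allele that is present in one copy out of four, about 42% of the time. That makes heterozygous sites noisy, but it cannot create a new allele at a homozygous site. Sequencing and mapping errors can, though the leaf libraries already measure those. They share your tree, depth, kit and run, so borrowing the cutoffs is sound.

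A fifth percentile from twelve libraries is imprecise, which would matter for an embryo scoring 95%. Yours mismatch at 14–20% of sites, against 4% at the cutoff, and across thousands of SNPs that gap is far beyond chance. It is also a sensible size for another father, since single foreign copies at roughly a quarter to a third of these sites would produce it. New mutations are much too rare, and leftover maternal seed tissue would raise the match.

You can confidently say: “Thirty of 40 embryos (75%) were fathered by another tree. They matched the mother at only 80–86% of her homozygous sites, against a 96% cutoff from her own leaves sequenced the same way, and also fell below the heterozygous cutoff. They carry alleles she lacks, which neither selfing nor clonal seed formation explains.”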